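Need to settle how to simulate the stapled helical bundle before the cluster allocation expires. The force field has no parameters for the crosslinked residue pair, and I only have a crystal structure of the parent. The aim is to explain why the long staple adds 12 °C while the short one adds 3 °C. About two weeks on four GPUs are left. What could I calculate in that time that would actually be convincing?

I would run replicated ordinary MD of the parent and both stapled bundles, plus their isolated helices. That can test whether the short staple strains the fold or the long one better preorganises the helix. Two weeks will not give convincing melting temperatures, so aim for a mechanism and the right ranking.

1. Spend the first two days on parameters. Treat each crosslinked pair as one capped fragment, using ff14SB for the backbone, GAFF2 for the linker and RESP charges. Check the key linker torsions against quantum scans, since errors there would masquerade as strain. Start the parent running meanwhile.

2. Build both staples onto the crystal structure, which is a perfectly reasonable starting point. Use several linker conformers and release restraints gradually.

3. Through day seven, run five independent 500 ns trajectories per bundle at 300 K, with hydrogen mass repartitioning and 4 fs steps. This needs about 375 ns per GPU per day, so benchmark first. Compare linker torsions with those of the free fragment, along with helix fraying, core packing and staple burial.

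4. Through day twelve, run REST2 on the isolated helix with each staple and with none, as a rough unfolded-state model. Check that helical and extended starts converge. If the staples bridge different helices, skip this and estimate loop-closure entropy with a polymer model, spending the time on more replicas.

5. Keep two days for analysis, taking error bars across independent runs.

Similar folded bundles with greater isolated helicity for the long staple would support preorganisation. Distortion in every short-staple replica would support strain. If the attachment sites differ, include uncrosslinked controls, because the substitutions themselves may explain the gap.

Alchemical free energies are better only if both staples share sites and you already have a working protocol for changing ring size. If nothing separates the designs, CD on the stapled peptides tests preorganisation without any cluster time.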